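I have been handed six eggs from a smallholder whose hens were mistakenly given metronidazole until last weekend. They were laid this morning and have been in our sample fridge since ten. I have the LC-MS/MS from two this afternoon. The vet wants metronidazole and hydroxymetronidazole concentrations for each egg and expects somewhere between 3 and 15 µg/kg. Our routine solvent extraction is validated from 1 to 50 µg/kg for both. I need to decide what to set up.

Residues of these two compounds decline in refrigerated egg, and an internal standard added at extraction cannot account for what has already gone. After a month at 4 °C, I would expect somewhat under half the parent and about a quarter of the metabolite to remain. Those are loose figures, but a weak egg could then fall below my quantification limit. With that wait ahead, I would freeze immediately or plan a more sensitive preparation.

My eggs were laid today, though, and will have spent only a few hours in the fridge. A loss that builds over weeks has no bearing on this run, and the expected levels sit comfortably within our range.

So I will homogenise each egg, add the deuterated standards to a weighed portion and use the routine extraction. I will run the normal matrix-matched curve from 1 to 50 µg/kg, with a blank and a spiked control. Spare homogenate goes to −20 °C today in single-use tubes, which covers repeats for a month. I will report the concentrations as measured, noting storage time and temperature.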